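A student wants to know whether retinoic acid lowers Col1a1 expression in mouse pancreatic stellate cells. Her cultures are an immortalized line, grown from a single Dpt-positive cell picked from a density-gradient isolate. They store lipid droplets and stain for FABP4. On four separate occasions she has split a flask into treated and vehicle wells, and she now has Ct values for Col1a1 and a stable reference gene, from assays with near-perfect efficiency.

RNA from a well is the sum of what its cells contribute. If a fraction f comes from a second cell type, a gene's measured level is

E = (1 − f)S + fM,

where S is its level in stellate cells and M its level in the others. A change in E can therefore come from S, M or f.

This matters in primary gradient isolates, where mesothelium from the organ's surface can supply something like a third of the cells despite convincing droplets and FABP4 staining. Those cultures need Msln, Upk1b and GPM6A measured against Dpt and SCA1.

These cultures, however, descend from one cell expressing the fibroblast gene Dpt. Any mesothelial cells in the original band were left behind at cloning. Thus f = 0 and E = S, so the ordinary calculation applies without further purification.

Because product doubles each cycle, starting template is proportional to 2^(−Ct). Normalizing gives ΔCt = Ct(Col1a1) − Ct(reference). For each occasion, take ΔΔCt = ΔCt(treated) − ΔCt(vehicle). Average the four values, calculate a t interval with three degrees of freedom, and convert the mean and limits using 2^(−ΔΔCt). This is the fold change for that line.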